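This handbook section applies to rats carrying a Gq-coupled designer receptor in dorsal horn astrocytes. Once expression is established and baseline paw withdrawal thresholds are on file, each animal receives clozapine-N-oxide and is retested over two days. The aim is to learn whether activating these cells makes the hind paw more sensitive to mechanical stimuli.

Anesthetizing rats simplifies injection, but it can abolish hypersensitivity even after they wake.

1. Inject habituated rats intraperitoneally while awake, because early touch and movement appear to make nociceptive synapses strengthen. Without that input, they weaken.
2. Release them immediately and record activity for 15 minutes to confirm that they moved.
3. If anesthesia is unavoidable, expect near-baseline thresholds. Anesthetizing controls equally cannot restore the effect.
4. Accompany anesthetized groups with an awake-dosed group to check your preparation, since the evidence is limited and comes from males.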